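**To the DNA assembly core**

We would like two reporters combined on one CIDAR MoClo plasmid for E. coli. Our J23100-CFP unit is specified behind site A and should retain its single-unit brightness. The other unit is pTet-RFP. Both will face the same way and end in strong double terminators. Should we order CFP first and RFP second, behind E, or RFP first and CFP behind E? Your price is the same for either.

**Reply**

Customers generally ask about read-through from the first unit, which your double terminators should make minor.

Order also decides which leftover assembly bases abut each promoter. When a promoter is short, those bases can influence its activity, probably by lying within polymerase's footprint. Sensitivity differs between promoters and has to be measured.

For yours, it is known. pTet changes little between the standard sites, whereas J23100 is about 12.5-fold weaker behind E than A. Putting RFP first would leave you with less than a tenth of your CFP expression from a plasmid whose sequence was perfectly correct.

Please order CFP first. The four-base scar is enough to cause that loss, and this arrangement preserves the one you rely on.

Should a later design force J23100 behind E, we wouldn't offer a computer-designed neutral spacer, because their expression is erratic. We would build a library with 36 random bases between E and the promoter, measure about two 96-well plates by flow cytometry, and pick clones whose geometric mean matches your A construct. After retesting and sequencing, we would confirm the chosen spacer in your assembled plasmid.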